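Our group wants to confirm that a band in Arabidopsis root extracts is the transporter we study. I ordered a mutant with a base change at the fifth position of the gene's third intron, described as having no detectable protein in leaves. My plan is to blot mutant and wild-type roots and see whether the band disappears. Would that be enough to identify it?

Your band could survive in that mutant and still be the transporter. Donor sites altered at the fifth base often keep some activity, so allow for protein in roots whatever the leaves showed. Similarly, fibroblasts from Atchoum splice-mutant mice retain GCN2 despite its reported absence from their macrophages. Grow a validated deletion line alongside your two genotypes and compare all three root extracts on one blot. Loss of the band in the deletion supports its identity, and any matching band in the point mutant then indicates residual transporter. Persistence in the deletion suggests another protein.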